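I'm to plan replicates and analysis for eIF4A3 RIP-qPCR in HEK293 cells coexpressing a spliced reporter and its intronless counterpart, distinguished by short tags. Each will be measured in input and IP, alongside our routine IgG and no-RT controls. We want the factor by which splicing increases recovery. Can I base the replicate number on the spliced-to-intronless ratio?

Introns often raise expression, but having each reporter's input takes care of that.

I am dividing by something that may share the activity being measured. That hides signal whenever the divisor is read as zero. Intronless RNAs can crosslink to eIF4A3 and Casc3, so calling them background can understate enrichment. Reports are mixed, and I'd have to validate this reporter before calling it unbound.

But our question is how much splicing adds. Any binding without splicing belongs in the denominator, so the ordinary ratio answers it.

I'll calculate percent input for both reporters and take one log ratio per independent transfection. Three pilot transfections will give a rough spread from which to choose the final number. I'll report the result as preference for spliced RNA.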